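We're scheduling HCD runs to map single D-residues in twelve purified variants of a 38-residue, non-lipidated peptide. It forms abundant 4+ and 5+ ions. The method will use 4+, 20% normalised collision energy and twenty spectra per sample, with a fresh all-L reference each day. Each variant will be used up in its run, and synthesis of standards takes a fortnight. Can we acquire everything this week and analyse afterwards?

Day-to-day variation is the obvious worry, but your daily reference covers it.

What troubles me is committing every sample before learning whether one fixed setting can distinguish them. A setting can deliver strong, reproducible data while carrying none of the contrast needed, and deferred analysis discovers this too late.

Precursor charge can behave that way. In a 31-residue lipidated peptide, 4+ reveals central D-residues and 3+ does not, despite fragmenting well. Since the mechanism is unknown, there is no assurance that the number four transfers. In your longer chain it is the lower charge, and I suspect, without knowing, that it could leave you with twelve uninformative profiles.

Spend the fortnight making one epimer with a known central D-residue, and put a pilot first in the schedule. Compare it with all-L peptide from both 4+ and 5+, using about twenty spectra each. Normalise to total matched fragment intensity and examine each fragment charge separately, starting with doubly charged y ions. A suitable precursor should give a significant gain near the known site, probably one or two bonds C-terminal to it. Without that pilot, 5+ is only a starting guess. Book the twelve variants once a charge state has recovered the known position.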